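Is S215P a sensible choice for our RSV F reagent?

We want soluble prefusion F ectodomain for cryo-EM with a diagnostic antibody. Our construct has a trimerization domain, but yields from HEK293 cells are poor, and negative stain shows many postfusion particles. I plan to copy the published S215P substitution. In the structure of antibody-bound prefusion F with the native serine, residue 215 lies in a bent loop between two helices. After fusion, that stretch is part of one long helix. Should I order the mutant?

Yes, order it.

A proline causes trouble when the state you want needs a straight helix at that position. HSV-1 gB is an example. Its central helix is straight in both the closed prefusion and postfusion forms, so H516P probably penalizes both, and the protein settles into a kinked, open intermediate.

Your residue already sits in a bend before fusion, and you know that from a structure with the native serine. The loop can accommodate a proline, whereas the long postfusion helix is disfavored by one. The usual strategy therefore applies.

1. Introduce S215P into your ectodomain, keeping the signal peptide, trimerization domain and affinity tag. If the design you are copying has companion changes, include them, since the proline may not give enough stability alone.

2. Express the mutant alongside your present construct in HEK293 cells, so that you can judge the yield under the same conditions.

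3. Purify both from the medium by affinity and size-exclusion chromatography, and keep the trimer peak. You need no detergent for a secreted ectodomain.

4. Check binding to a prefusion-specific antibody such as D25, using an antibody that recognizes both forms as a control for total F.

5. Repeat the negative stain. Prefusion trimers are compact and rounded, while postfusion trimers are elongated and often gather into rosettes. Look again after a few days of storage if you cannot freeze grids promptly.

6. Add a modest molar excess of your diagnostic antibody's Fab over F protomers, freeze grids, and collect data.

7. Classify in 3D, count the states, and refine the prefusion class. As with any mutant, overlay your model on the existing prefusion structure to confirm that the hinge and epitope are preserved.

You can then map the antibody's contacts as planned.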